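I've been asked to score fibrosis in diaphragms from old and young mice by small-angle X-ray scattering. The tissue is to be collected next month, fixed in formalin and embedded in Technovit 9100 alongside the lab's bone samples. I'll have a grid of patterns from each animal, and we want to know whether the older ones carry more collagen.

Counting pixels with collagen peaks is standard, but here it could make scarred tissue look collagen-free. In cattle muscle, on sparse evidence, this resin erases those peaks despite collagen's toughness, leaving myofibril peaks at around 1.4 times native q.

To check mice, I'll first split one diaphragm, keeping visible connective tissue in each piece, and scan it untreated, processed up to the resin, and embedded. Peaks lost along the way won't count as lost collagen. For the age comparison, I'll use formalin-fixed, unembedded strips sealed against drying, which also keeps spacings near native.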